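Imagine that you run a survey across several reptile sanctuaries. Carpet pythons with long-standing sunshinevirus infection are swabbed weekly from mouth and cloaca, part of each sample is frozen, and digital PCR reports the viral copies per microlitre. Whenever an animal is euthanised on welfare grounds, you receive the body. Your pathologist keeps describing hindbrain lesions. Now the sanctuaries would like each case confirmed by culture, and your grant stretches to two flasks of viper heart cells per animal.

Who would give a flask to the hindbrain? You would probably waste it. Months into this infection, the organ with the most dependable lesions is a poor source of live virus. The immune response may be doing some of the damage, although that explanation is untested.

Meanwhile, these snakes have kept shedding, more in some weeks than in others, and you have frozen every week. That is your great advantage. Digital PCR lets you order the samples just as qPCR would. For each snake, find the highest copy number, however long ago it occurred. Don't look for a cutoff, because none is established. Mix that sample, spin out the debris, and put it through a 0.45 µm filter. Antibiotics and an antifungal help with the remaining contaminants. That is flask one. Flask two gets a clarified homogenate of liver and kidney together.

Passage weekly, watch for syncytia, and test the supernatant by PCR alongside negative controls. Experience here is limited, so track which specimens succeed, and never rule out infection because a tissue failed to grow.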